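When does one signal conceal two substances? An antibody fragment purified from bovine plasma may leave a sizing column as one tidy peak. Within it can be a bovine antibody light-chain species of nearly the same size, counted as product.

Similarly, on native activity gels, the enzyme SOD1 carrying a green fluorescent tag barely separates from a mouse cell's own SOD1, because charge and shape matter as well as mass. In both methods, whatever fails to separate inflates the expected component.

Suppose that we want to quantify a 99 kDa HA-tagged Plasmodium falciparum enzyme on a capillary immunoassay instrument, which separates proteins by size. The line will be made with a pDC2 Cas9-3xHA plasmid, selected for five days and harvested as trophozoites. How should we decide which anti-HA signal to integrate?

An integration window is also just a size range, and totals everything detectable inside it. The enzyme is our product, and Cas9 is a possible source of contamination that would exaggerate its amount. Unlike mouse SOD1, however, Cas9 arrives with the plasmid, so untransfected cells cannot expose it.

On conventional blots, tagged Cas9 can remain after short selection, running at about 168 kDa with a presumed fragment at about 95 kDa. Apparent sizes may shift in capillaries, so overlap must be tested.

Run stage-matched edited parasites, their parent, and a line in which the same Cas9 is the sole HA protein. Require a full-length Cas9 peak in that control. Integrate only a resolved peak that neither control contains, and if there is none, change to a target-specific antibody or a clone verified to lack Cas9.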